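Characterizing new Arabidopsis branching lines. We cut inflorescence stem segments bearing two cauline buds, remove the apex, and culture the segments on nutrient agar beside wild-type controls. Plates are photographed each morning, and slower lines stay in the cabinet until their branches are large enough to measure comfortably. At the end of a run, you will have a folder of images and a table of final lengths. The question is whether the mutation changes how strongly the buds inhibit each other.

1. Plot each explant's top bud length against its bottom bud length for every day, and join the points in order. This matters most because two large branches indicate weak competition only if they grew together. A diagonal path shows that they did, and a path along an axis shows dominance. A sharp turn from an axis toward the diagonal shows sequential growth, which final lengths conceal.

2. Check that the images cover enough time, usually 10 to 12 days or about 19 for slow lines. Extra days do not guarantee matching stages, because activation time and growth duration can vary independently. Fast lines can also grow sequentially.

3. Count the three patterns in each genotype. For turning paths, plot length against time to see whether the second bud started only as the first slowed. That is consistent with strong inhibition followed by release.

4. Score buds as active above about 2.5 mm/day, confirming that this separates slow from rapid growth in your curves. Report the percentage of explants with an active bud and use only those below, since two dormant buds also look equal.

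5. Calculate the relative growth index, RGI = longer length / combined length. Trust its final value where there is no handover. Elsewhere it can lose most of its range: buds of 38 and 2 mm score 0.95, but if the leader stops and the other reaches 34 mm, they score 0.53.

6. For sequential explants, graph RGI by day, because a rise and fall exposes catch-up. You may add RGI from before the leader stopped, although this is not a validated correction.

7. Report the longest bud's days to activation and peak growth rate separately. A late start alone does not establish strong competition.

8. Include one-node explants to learn whether delay or arrest happens without a rival. Sequential growth is known from lines combining constitutive strigolactone signaling with other changes, but its wider frequency and the cause of arrest are unknown.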